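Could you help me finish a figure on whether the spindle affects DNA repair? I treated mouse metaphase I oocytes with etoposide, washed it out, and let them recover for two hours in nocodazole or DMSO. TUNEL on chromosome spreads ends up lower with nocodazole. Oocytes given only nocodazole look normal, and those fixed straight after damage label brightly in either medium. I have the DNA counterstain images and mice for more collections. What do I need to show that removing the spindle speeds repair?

Hold off on that claim, because your lower signal probably reflects missed breaks. When damaged bivalents recover without microtubules, they become disorganised, and TUNEL can drop below that of repairing controls while substantial damage persists. Your controls cannot exclude this. The drug-only oocytes had no damage, and the freshly damaged ones had not yet spent the recovery period without a spindle.

Look through your existing counterstain images for lost cruciform shapes, then proceed as follows.

1. Collect undamaged, freshly damaged and recovered oocytes, each with and without nocodazole. Reserve some from all six groups for comets.

2. Before examining intensity, record the fractions of bivalents that are cruciform and that have normal SMC3 and SMC4 axes. Distrust TUNEL comparisons wherever structure differs.

3. Run alkaline comets, in which lysis removes the dependence on enzyme access. The oocytes that were damaged and then recovered in nocodazole are the decisive sample. Add neutral comets for any claim about double-strand breaks, since alkaline conditions also reveal single-strand lesions.

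4. For each assay, treatment and replicate, calculate the fraction remaining as (recovered − undamaged)/(freshly damaged − undamaged). Claim faster repair only if the comets agree. Dim, disorganised bivalents alongside persistent tails indicate undetected damage.

5. Measure the chromosome-to-pole ratio of phosphorylated MDC1, expecting nocodazole to blunt its rise after damage. The repair-promoting CIP2A–MDC1–TOPBP1 complex needs microtubules to move from poles to chromosomes, which is another reason to doubt faster repair. Add taxol as a contrast, because stabilised microtubules reduce the structural disruption.

There is no established correction factor for your current values, and poor enzyme access is an inferred explanation. If the figure must go out now, report the lower signal as probable reduced labelling of altered chromosomes. By itself, it demonstrates neither better nor worse repair.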